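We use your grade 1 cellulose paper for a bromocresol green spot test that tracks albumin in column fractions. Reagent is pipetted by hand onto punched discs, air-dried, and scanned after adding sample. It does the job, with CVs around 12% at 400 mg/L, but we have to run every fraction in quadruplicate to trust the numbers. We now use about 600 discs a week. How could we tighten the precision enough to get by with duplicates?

I'd replace hand pipetting, the likeliest source of scatter, with batch dipping. Immerse sheets for about 10 seconds, blot evenly, dry flat on mesh and punch afterwards, avoiding the outer centimetre. Adjust the dye concentration to match your current colour, store dark with desiccant and calibrate each batch.

Duplicates will match your present precision at a CV of about 8.5%. Compare 20 dipped and 20 current discs at 400 mg/L to check.

If you're still short, use just enough sample to wet the disc fully, scan at a fixed time with automatic corrections off, and average the whole disc. Subtracting each disc's pre-sample reading can help too. Thicker paper, such as grade 3, is the next thing to try, since it holds more sample.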